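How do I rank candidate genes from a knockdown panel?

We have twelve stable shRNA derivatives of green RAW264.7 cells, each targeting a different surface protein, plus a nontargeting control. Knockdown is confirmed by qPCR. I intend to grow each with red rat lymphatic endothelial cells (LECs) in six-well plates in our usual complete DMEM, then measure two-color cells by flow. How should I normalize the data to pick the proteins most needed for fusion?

Normalize to the nontargeting line, but first give that line enough fusion to lose. With 10% FBS present throughout, it will probably sit below 2% double-positive, where background can obscure even a strong knockdown. Withdrawing serum after attachment can lift it to around 30%, which matters far more than your choice of statistic.

1. Plate 50,000 unstimulated macrophages with 125,000 LECs in 2.5 mL of DMEM containing 5% FBS per well. Check that neighboring cells make contact.
2. Allow overnight attachment, then rinse three times in DPBS lacking calcium and magnesium.
3. Start day zero by adding low-glucose DMEM with 10 mg/mL low-endotoxin, fatty-acid-free BSA, without serum or endothelial growth factors.
4. Collect sister wells each day through day five. Refeeding has not been worked out, so if the medium turns yellow, give all serum-free wells the same partial change of BSA medium.
5. Among live singlets, compute F = 100 × two-color cells / all red cells. Obtain background, B, from monocultures combined at harvest.
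6. Rank the lines by (F for the knockdown − B) / (F for the nontargeting line − B), using independent repeats. The lowest ratios are your leading candidates.

Each run should include nontargeting co-cultures left in 10% FBS as a negative control, and serum-free ones given 10 µM TAK-242. This TLR4 inhibitor should leave roughly a quarter of the signal. These checks matter because support for the assay is limited to mouse myeloid cells and a single rat LEC line.

Before calling a hit, examine survival in starved monocultures. A knockdown could lower F by killing macrophages or reducing their uptake of dying LECs. On slides coated with 0.2% gelatin, verify a loss of cells with several intact nuclei and both labels throughout the cytoplasm. Your ranking will describe fusion under stress, and its relevance in tissue will need separate testing.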